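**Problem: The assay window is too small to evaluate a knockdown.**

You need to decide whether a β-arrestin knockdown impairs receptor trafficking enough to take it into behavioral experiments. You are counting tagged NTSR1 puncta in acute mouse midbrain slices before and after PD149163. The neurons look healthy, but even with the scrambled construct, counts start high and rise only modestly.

**Remedy:** Recover and hold all slices in 1 μM SR48692, withdrawing this reversible antagonist only for imaging. Collect a baseline in drug-free ACSF, then apply 10 μM PD149163, which drives internalization despite residual antagonist.

**Reason:** Peptide released during cutting probably pulls receptors inside beforehand, leaving little response for a knockdown to reduce. Imaging more slices cannot restore that surface pool.

**Check:** Support for this remedy is qualitative, so compare pretreated and ordinarily recovered control slices before judging the knockdown. Extend the washout if well-labeled membranes respond sluggishly.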